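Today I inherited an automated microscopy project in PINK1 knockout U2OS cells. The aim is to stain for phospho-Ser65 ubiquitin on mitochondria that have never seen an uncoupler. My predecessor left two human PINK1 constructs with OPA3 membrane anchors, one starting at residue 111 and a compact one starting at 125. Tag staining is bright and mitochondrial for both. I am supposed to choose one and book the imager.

Before choosing, I should ask whether either will work. Bright staining tells me where the protein is. Activation seems to require engagement with the TOM import complex, and both constructs skip that route. My prediction is little or no phospho-ubiquitin, even if I add uncoupler. Reports of Parkin recruitment by anchored PINK1 don't settle this, since high expression or feedback might magnify very little activity.

The compact version has a second problem. It removes much of the predicted 111–135 helix that packs against the C-terminal extension. Even proper delivery shouldn't rescue it, so I'll keep only the Ile111 version.

For a pilot, I need that construct beside wild type, D384A and HSP60 presequence–PINK1(111–581), all at controlled levels. The HSP60 fusion is the comparison that matters most. If it activates upon depolarization, the fragment is sound and I can blame a silent anchored fusion on its route.

Each line gets vehicle or 10 µM CCCP for three hours. From sister wells I'll blot for OPA1 cleavage to confirm depolarization, basal PINK1 cleavage to show import, and phospho-Ser228. Imaging will give mitochondrial PINK1 and phospho-ubiquitin in separate channels. I'll divide each of the three measurements by a mitochondrial marker, then scale to CCCP-treated wild type.

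If the controls behave, plentiful uncleaved fusion with a dark phospho-ubiquitin channel is what I expect. Normal accumulation and phospho-Ser228 without phospho-ubiquitin would point to substrate recognition. Low accumulation with neither phosphorylation would suggest a catalytic or helix interface fault. I'd then run blue native PAGE, where interface faults deplete the roughly 700 kDa PINK1–TOM complex more than D384A does.

I'll warn the group today that the uncoupler-free design may fail. Still, other labs have mixed results, and my expectation rests on blots of one anchor in one background. If ours lights up, I'll titrate expression and compare phosphorylation with Parkin recruitment.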